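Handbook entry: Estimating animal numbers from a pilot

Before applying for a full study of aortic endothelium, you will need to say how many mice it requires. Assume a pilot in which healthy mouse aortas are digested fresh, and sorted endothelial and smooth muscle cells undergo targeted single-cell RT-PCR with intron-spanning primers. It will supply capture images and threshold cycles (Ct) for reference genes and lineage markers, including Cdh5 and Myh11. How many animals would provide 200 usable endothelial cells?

1. Plot Myh11 Ct for Cdh5-positive cells alongside smooth muscle from the same digest before defining "usable". This muscle marker appears at low levels throughout fresh mouse aortic endothelium in this assay, so demanding its absence would put your yield near zero.

2. Count only imaged single cells with Gapdh and Hprt and without Ptprc, because failed reactions and leukocytes inflate the yield.

3. Where a clear gap contains the point halfway between the two median Cts, try that as a provisional boundary. Count candidates with higher Ct, meaning less transcript, or no Myh11. Omit those overlapping muscle as ambiguous.

4. Confirm endothelial Gpr116 and Eltd1, with little or none of the Lgr6 and Mrgprf seen in your muscle cells. Myh11 level alone cannot establish identity, so set aside a population that fails.

5. Divide 200 by the usable cells per mouse and round up. Recalculate with the boundary shifted up to two cycles either way, and report any dependence on it. Request the largest estimate, or more if biological replication requires it.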